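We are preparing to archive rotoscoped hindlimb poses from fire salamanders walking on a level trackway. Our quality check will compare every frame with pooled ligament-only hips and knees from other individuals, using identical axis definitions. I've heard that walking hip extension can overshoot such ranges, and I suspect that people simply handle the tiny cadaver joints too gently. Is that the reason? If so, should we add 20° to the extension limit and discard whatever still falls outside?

The overshoot does occur. Walking extension reads about 20° beyond the pooled limit in at least one fire salamander. Gentle handling is a possible reason, but it has not been demonstrated. Individual anatomy could also be responsible, as could an offset from transferring the pelvic frame or aligning bones to video. Identical axis definitions don't exclude an offset, and adding 20° could hide the very error your check should catch.

I would proceed as follows.

1. Screen the cadavers for leftover muscle and sparse sampling, then pool them. Don't adopt their raw spread as a tolerance. Extension limits can differ by over 40°, yet one restricted hip can account for most of that.

2. Compare both flexion-extension endpoints, and plot all three rotations together. Total excursion can match while both ends are shifted toward extension. Look also at the knee, where combinations can fall slightly outside, and at the hip just before toe-off, when internal rotation peaks.

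3. Flag frames that overshoot by roughly 20°, and find the nearest cadaver pose to each disputed pose.

4. Give a colleague the existing scans and video, without your solutions. Have them redo the pelvic registration and any X-ray alignment for both poses. This matters most, and it comes before any increase in torque or limits.

5. Recalculate the excess, and use the disagreement between the two attempts to estimate repeat error. If the excess vanishes or lies within that error, hold it against neither the frame nor the limit.

6. If it persists, try comparing whole strides from your other living animals to see whether the pose recurs.

7. Reject poses only for interpenetrating bones, a disarticulated joint or a far larger gap from the screened pool.

Leave the limit as measured, and archive the remaining flagged frames as unconfirmed, with both alignments attached.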